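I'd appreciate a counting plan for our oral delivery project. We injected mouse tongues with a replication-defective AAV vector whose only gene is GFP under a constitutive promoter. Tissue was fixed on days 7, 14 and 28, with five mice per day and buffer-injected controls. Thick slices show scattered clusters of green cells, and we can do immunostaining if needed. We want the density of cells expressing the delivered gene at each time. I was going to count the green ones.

Set a GFP threshold from your buffer-injected tongues, then count the cells above it as you intended. Tongue tissue autofluoresces, so this threshold will have a large effect on your result.

Green counts can mislead when GFP stands in for infection by a virus whose own antigen outlasts it. With GFP rabies vaccine in fox tonsils, for example, nucleoprotein accumulates and some strongly stained cells lack GFP from day 2, so infection must be scored by nucleoprotein. Your vector carries no viral genes. It makes no nucleoprotein to accumulate, and GFP expression is itself the outcome you want. A viral antigen stain is unnecessary.

1. Cut slices at fixed intervals from a random start, covering the same anatomical region in every mouse. Keep fixation and slice thickness consistent.
2. Counterstain with Hoechst. If you clear the tissue, confirm on a spare slice that the treatment preserves fluorescence.
3. Acquire tiled stacks sequentially at 405 and 488 nm. Use identical settings across days, avoid saturation and stay within a depth where cells remain clearly visible.
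4. Code the files so that the person scoring them does not know the day, and apply the same threshold throughout.
5. Count each GFP-positive cell once, following it through the stack. Tally muscle fibres separately, because each contains many nuclei and can cross several fields.
6. Compare doubtful objects with the controls, especially near the keratinised surface and needle track, and reject debris.
7. Divide each count by the full tissue volume surveyed, including fields with no green cells.
8. Plot one density per mouse and cell class against day, and compare days using mice as the replicates.

Describe the result as the density of cells with detectable GFP expression. A rise or fall in that number directly answers your question.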